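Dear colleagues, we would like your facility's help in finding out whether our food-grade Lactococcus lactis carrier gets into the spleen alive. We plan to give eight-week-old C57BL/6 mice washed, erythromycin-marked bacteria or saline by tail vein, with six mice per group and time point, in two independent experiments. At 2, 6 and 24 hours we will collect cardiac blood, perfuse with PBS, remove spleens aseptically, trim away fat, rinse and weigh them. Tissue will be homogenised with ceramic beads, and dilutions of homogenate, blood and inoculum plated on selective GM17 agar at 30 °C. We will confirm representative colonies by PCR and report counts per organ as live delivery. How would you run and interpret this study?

A colony on these plates has to come from a bacterium that was alive at harvest, so my main question is whether it truly came from the spleen. Organisms in circulating blood are the obvious alternative. Perfusion clears the spleen's open circulation imperfectly, but the paired blood counts let me bound the carryover. As a rough estimate, a spleen holds a few tens of microlitres of blood at most, so counts well above that volume's contribution would indicate retention. Trimming and rinsing deal with adjacent fat and surface contamination.

Could the colonies be something else? Resident enterococci can grow on GM17 and may resist erythromycin, but aseptic collection, saline controls and PCR confirmation address that. Marker loss could hide live carrier, although this organism should divide little in a mouse over 24 hours, leaving little opportunity for it.

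Processing could also shift the count. Ordinary tissue homogenisation with ceramic beads should release bacteria from phagocytes while largely sparing their tough walls. It may split lactococcal chains, making recovery relative to the inoculum approximate, but it cannot create live bacteria from dead ones. Injured cells may fail to grow under selection, which would make a positive result conservative.

Much of the dose will probably go to the liver or be killed after uptake. That does not undermine the measurement, because the question is whether any reaches the spleen alive, and the two-hour sample gives a reasonable chance of seeing it before clearance.

I would go ahead as planned, and I am fairly confident the design answers the question. Confirmed counts per organ above plausible blood carryover would support live delivery after intravenous injection, with later samples describing persistence. The remaining risk is mainly undercounting, so empty plates would mean that culturable carrier was below the detection limit at that time.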